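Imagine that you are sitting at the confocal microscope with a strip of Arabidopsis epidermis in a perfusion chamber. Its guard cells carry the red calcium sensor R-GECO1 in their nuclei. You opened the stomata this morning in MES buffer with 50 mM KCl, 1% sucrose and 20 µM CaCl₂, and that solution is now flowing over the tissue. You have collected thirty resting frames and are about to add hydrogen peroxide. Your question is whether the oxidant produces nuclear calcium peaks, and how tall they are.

The ingredient that should catch your eye is the 20 µM CaCl₂. We tend to assume that so little calcium, with so much potassium, keeps guard cells quiet. Yet it is enough to set their nuclei fluctuating repeatedly.

That hurts you twice. Peaks caused by the buffer get credited to peroxide. Also, you calculate amplitude as (F − F₀)/F₀, where F₀ is mean baseline fluorescence, so fluctuations in those thirty frames raise F₀ and make real responses look smaller.

So keep the full buffer for the three hours of opening, but record your baseline in the same recipe with the CaCl₂ left out. A chelator is unnecessary. Add the peroxide promptly in that same solution, because bringing calcium back would be a second stimulus. If the response requires external calcium, compare peroxide plus calcium against calcium restoration alone.

We do not know the mechanism, and the evidence comes from a single laboratory's sensor line. Check it yourselves by running full-length, vehicle-only recordings in each buffer. The traces without calcium should lie flat.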